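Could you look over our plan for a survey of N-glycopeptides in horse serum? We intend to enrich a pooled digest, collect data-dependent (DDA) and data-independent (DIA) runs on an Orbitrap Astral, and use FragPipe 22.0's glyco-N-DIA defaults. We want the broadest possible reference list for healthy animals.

The default route matches DIA against a DDA library, so anything lost during library building becomes unfindable. With enriched pooled plasma on an Astral, that is nearly half the glycopeptide identifications, and searching DIA directly in Byonic gives about twice the library's matches. Those proportions are not established for horse serum, so compare your DDA peptide-glycan pairs with the library's at identical confidence thresholds. For the reference list, acquire DIA with 3 Th windows and search it directly in Byonic against horse serum proteins, deriving precursors from MS1.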